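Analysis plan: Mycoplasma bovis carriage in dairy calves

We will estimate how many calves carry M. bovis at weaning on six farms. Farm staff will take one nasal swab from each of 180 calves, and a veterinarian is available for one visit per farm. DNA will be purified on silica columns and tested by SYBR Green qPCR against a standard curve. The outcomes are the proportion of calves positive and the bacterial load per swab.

Every extract, including those negative undiluted, will be tested neat and at 1:10. Inhibition can survive column purification and erase the signal, so dilution may find several times more positives despite delivering less target. Amplification with the correct melt peak in either well will count as positive.

The veterinarian will also collect nasopharyngeal swabs, which will provide the carriage estimate. We expect more target, less background DNA and less inhibition from that site. Nasal results will be reported as detectable shedding, since even diluted extracts may miss most carriers.

For each site, we will count dilution-only and neat-only positives to choose the working dilution. We will also calculate ΔCq as diluted Cq minus neat Cq, with values clearly below 3.3 indicating inhibition. Loads in inhibited extracts will be ten times the diluted estimate, once a further dilution confirms that inhibition has cleared.

These expectations rest on limited evidence from sheep. If ΔCq stays near 3.3 and dilution rescues no calves, subsequent testing will use neat DNA.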